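When testing whether synaptic vesicle retrieval needs clathrin, people usually confirm that depletion blocks transferrin uptake, then read normal retrieval as independence. But in cultured mouse hippocampal neurons, retrieval stays nearly normal with about a quarter of somatic clathrin remaining, when transferrin uptake is already largely lost. With about an eighth remaining, the retrieval rate falls by nearly 90%. A likely reason is that partial depletion leaves enough clathrin to sustain retrieval, but this isn't established. Blocked transferrin uptake confirms that receptor-mediated endocytosis is inhibited, but does not show that depletion is deep enough to test retrieval.

This pattern holds at 22–24°C after 10 seconds of stimulation at 20 Hz. Deep depletion also strongly inhibits retrieval at 34–37°C, after short and long trains, removing both fast and slow components. Tolerance of partial depletion at that temperature isn't established, nor is the pattern in slices, intact animals or other synapses. Results differ between labs, and depletion depth may not explain the disagreement, so check the pattern in your own system.

1. Deplete clathrin to about 90% loss, which reveals a dependence that stopping at 75% misses. With Cre in floxed clathrin heavy chain neurons, allow about six days and sample daily, including near 75% loss at about day four.
2. At each stage, measure clathrin, transferrin uptake and retrieval at your working temperature. Measure clathrin in boutons as well as somata, because boutons may lose it later rather than need less.
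3. Plot each process against measured residual clathrin. Normalize retrieval to the peak pHluorin signal, because responses to long trains shrink with deep depletion.
4. To validate a block, start with wild-type rescue, external acid quenching and staining for other proteins, such as AP2 and dynamin. Co-transfecting wild-type heavy chain restores both clathrin and retrieval to control levels. Your validation is working if you see that rescue, the other proteins are not reduced, and acid quenches the lingering fluorescence, showing that the reporter is stranded on the surface.

These controls do not identify the failing step or exclude indirect effects of prolonged clathrin loss, so confirm a late block by acute inactivation before claiming a direct role.

Then decide from your curves. If both processes fail together, transferrin is an adequate guide in your preparation. If retrieval persists at your deepest depletion, report only that it tolerates that measured loss. If retrieval fails only near 90% loss and is rescued, treat it as clathrin-dependent and run your experiments at that depth.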